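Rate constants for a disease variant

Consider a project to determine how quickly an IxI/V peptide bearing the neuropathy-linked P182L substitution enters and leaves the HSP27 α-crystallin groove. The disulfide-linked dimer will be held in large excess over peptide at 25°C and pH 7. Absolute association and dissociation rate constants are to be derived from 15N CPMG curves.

Because kon = koff/Kd, an error in affinity passes into the association rate. For IxI/V binding to this domain, assigning both states one R2 inflates Kd roughly tenfold, even though the curves and shift differences look right.

Obtain a separate Kd by HSQC titration, aiming for 95% saturation. If it disagrees and groove resonances stay weak, verify total peptide L and total sites P. Fix pB ≈ L/(P + Kd) with the titration value, fit bound R2 and the exchange rate kex, and calculate koff = (1 − pB)kex. The resulting rates are consistent with the titration, though not demonstrably more accurate.

Why does the simpler fit miss? Most likely the peptide interconverts among bound conformations, raising bound R2, and the fit compensates by lowering pB.

Finally, release pB and fix bound R2 from near-saturation lineshapes, a tentative test because pulsing can refocus some broadening. If Kd moves to the titration value, report rates from the unequal-R2 model. If not, withhold them until the active peptide concentration and binding model have been examined.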